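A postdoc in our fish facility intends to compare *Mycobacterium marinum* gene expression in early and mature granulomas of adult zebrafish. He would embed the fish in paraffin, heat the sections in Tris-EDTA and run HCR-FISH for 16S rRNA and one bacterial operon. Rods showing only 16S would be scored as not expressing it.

I would revise this plan, since labeling abundant rRNA doesn't show that scarce mRNA is detectable. For *M. tuberculosis* in mouse lung, heating alone overlooks bacilli, while prior envelope treatment recovers more and supports operon detection. That is a reasonable lead for fish, though untried here, and findings are mixed between labs.

He should check ordinary lysozyme/achromopeptidase with 16S, a definitely expressed mRNA and a negative control. If the message is weak despite visible rods, he should purify trehalose dimycolate hydrolase and lysin B.

Sections then pass through amylase/pullulanase (1 µg/mL and 1:1000, 1 hour), SDS (1%, 15 minutes), proteinase K (10 µg/mL, 10 minutes), achromopeptidase (30 U, 40 minutes), HCl (0.2 M, 2.5 minutes), hydrolase/lysin B (1 and 1.5 mg/mL, 2 hours) and lysozyme (10 mg/mL, 1 hour) before heating. Each 100 µL drop contains 200 U SUPERase·In, and everything runs at 37°C except the room-temperature SDS.

He should start scoring once serial sections confirm that the control message has become clear.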